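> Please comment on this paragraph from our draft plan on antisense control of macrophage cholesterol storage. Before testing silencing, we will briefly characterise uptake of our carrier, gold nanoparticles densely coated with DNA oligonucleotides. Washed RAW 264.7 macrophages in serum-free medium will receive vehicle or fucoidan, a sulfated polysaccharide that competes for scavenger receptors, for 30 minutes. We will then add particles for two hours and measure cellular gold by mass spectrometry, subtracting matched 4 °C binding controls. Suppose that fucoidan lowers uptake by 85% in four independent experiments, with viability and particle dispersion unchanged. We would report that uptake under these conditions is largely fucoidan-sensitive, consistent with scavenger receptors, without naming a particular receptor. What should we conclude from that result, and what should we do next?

An 85% fall across four experiments is hardly going to be noise, so my question is what it means. The reading leans on fucoidan competing with particles at the cell surface, which nobody has measured directly. If that were false, how else could the gold go down?

Fucoidan might act on the particles. But both are strongly negatively charged, dispersion is unchanged, and washed cells in serum-free medium leave little protein to bridge them or form a coat that fucoidan could disturb. That account is weak. Toxicity fares no better, given unchanged viability.

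Could the missing gold simply have been stuck outside the cells? Mass spectrometry cannot tell inside from outside, and binding in the cold is an imperfect stand-in for binding at 37 °C. Still, the controls are matched, and macrophages internalise bound material quickly. A subtraction error would have to make up most of a two-hour signal to explain this result, which I find implausible.

The strongest alternative is that fucoidan blocks another polyanion-binding site, or triggers signalling that slows endocytosis generally. I know it is a promiscuous ligand, so some contribution is possible. Yet I also know, as background, that these macrophages are rich in scavenger receptors and that dense DNA coats are good ligands for them. Competition explains so large an effect more easily than a near shutdown of endocytosis in healthy cells. Even under the alternative, uptake would be fucoidan-sensitive, and the draft claims only consistency with scavenger receptors.

Would a receptor knockdown or an unrelated cargo change the next step? I cannot see how. The project needs to learn whether the antisense reaches its target and works, and that test would follow whichever receptor admits the particles. Serum could alter the route, but the wording is already confined to these conditions.

I am confident the paragraph can stand. I would conclude that uptake here is largely fucoidan-sensitive, consistent with scavenger receptors, and move straight to the silencing experiments.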